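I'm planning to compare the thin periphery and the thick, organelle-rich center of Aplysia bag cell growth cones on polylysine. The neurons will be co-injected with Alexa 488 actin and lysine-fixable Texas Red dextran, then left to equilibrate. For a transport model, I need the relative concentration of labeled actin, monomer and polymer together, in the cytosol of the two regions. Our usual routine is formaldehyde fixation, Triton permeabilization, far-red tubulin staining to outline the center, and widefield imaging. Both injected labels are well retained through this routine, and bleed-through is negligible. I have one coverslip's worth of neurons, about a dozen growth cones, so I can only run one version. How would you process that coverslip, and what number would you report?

The center is thicker than the periphery and packed with organelles, so raw actin brightness mixes concentration with the amount of cytosol under each pixel. The co-injected dextran should fill that cytosol and stay outside the organelles, making it a suitable denominator for both effects.

After injection, labeled actin distributes between monomer and filaments, and I want both counted. Some dextran could eventually reach vesicles, but direct injection bypasses endocytosis, so I expect that fraction to be small. Dense meshwork might exclude a very large dextran, though ordinary tracer sizes should pass through reasonably well.

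Formaldehyde then anchors the labels, and Triton opens the membranes. This is where I would worry most, because escaping monomer would turn total actin into mostly polymer, and escaping dextran would erase my volume reference. But both labels are well retained here. Dextran that has been crosslinked in place also cannot spread into newly opened organelles. The center may flatten, but that leaves the amount of each label over a broad region essentially unchanged. Imaging live or omitting Triton would therefore gain little and cost me the tubulin boundary.

At the microscope, bleed-through is negligible. Widefield blur can carry central light into the dim periphery, but it affects both channels similarly and matters mostly near the border. Background is the larger risk, since the peripheral dextran signal will be faint. Injection amount and channel sensitivity cancel when I compare regions within one growth cone.

I would run the usual fixation, permeabilization and tubulin staining unchanged, taking care to subtract local background in each channel and keep both regions clear of the border. For each region I would divide summed Alexa 488 by summed Texas Red, then divide the peripheral value by the central one. I would report the geometric mean of that ratio across growth cones, with a confidence interval clustered by neuron. I am fairly sure this suits the model.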